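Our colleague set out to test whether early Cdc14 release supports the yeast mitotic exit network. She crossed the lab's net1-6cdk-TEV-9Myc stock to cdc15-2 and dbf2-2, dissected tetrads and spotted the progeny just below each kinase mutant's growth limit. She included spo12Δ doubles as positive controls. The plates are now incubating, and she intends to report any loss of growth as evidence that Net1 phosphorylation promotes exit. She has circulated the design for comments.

These plates cannot assign a growth defect to the phosphosites, because every net1 mutant spore also inherits the tag. That fusion reportedly enhances both kinase mutants, while the substitutions alone suppress them. Adding NET1-TEV-9Myc would not settle the matter, as it misses any effect requiring the two changes together. Agreement with spo12Δ would not settle it either, since Spo12 may have functions beyond early release.

The essential revision is a new parent. She should amplify the mutated region without the tag and move it into native NET1 by delitto perfetto, using a diploid if the cassette impairs growth. Full-gene sequencing must confirm every substitution and the natural stop codon.

She should then repeat the crosses, germinate at 23°C and spot tenfold dilutions of several independent doubles beside single-mutant siblings. Temperatures above each limit must be added to reveal suppression.

Her present strains remain useful. Support for the reversal is limited to this allele and is partly unpublished, so comparing both NET1 alleles with and without the tag would show whether it holds here.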